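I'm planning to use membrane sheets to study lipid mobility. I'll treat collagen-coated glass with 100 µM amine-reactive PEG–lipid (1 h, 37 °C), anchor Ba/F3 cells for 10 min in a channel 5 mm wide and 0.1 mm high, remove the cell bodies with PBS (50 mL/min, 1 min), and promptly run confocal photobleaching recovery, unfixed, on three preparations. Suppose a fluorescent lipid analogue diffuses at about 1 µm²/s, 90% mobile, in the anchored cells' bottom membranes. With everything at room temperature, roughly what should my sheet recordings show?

The reference value comes from bottom membranes already anchored to the same surface at the same temperature, so it includes any drag from the PEG–lipid and collagen. What remains to be considered is the effect of removing the cell body.

Shear could conceivably damage the bilayer. The wall stress, 6ηQ/(wh²), is roughly 100 Pa, which is ample to tear away protruding cells. The remaining sheet, however, lies flat and is held at many points. Even summed over a 10 µm length, that stress gives a tension of only about 1 mN/m, below the several mN/m usually needed for rupture, and lipid packing relaxes almost immediately when flow stops. A lasting, severalfold change in diffusion would require a substantial change in composition or fragmentation of the sheet. Loss of cortex and some leaflet asymmetry may shift mobility modestly, but promptly imaged, continuous interiors should stay fluid.

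A second consideration is that a sheet has a finite supply of unbleached probe. Bleaching a spot 2 µm across in a sheet roughly 10 µm across removes about 4% of it, whereas a 5 µm spot removes about 25% and could mimic an immobile fraction. A small spot away from torn edges, with normalisation to whole-sheet fluorescence, makes this minor.

The sheets should therefore show rapid, nearly complete recovery, with a diffusion coefficient of about 1 µm²/s and a mobile fraction near 90%, much like the anchored cells and possibly slightly faster. For a bleach radius r of 1 µm, the half-time, approximately 0.22r²/D, should be roughly 0.2 to 0.3 s, with a plateau within a few seconds. A brief bleach and frames every 50 ms or faster will resolve it.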